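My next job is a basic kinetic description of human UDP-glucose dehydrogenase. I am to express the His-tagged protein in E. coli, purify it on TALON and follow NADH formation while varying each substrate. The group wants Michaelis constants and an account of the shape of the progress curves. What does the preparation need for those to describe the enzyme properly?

Above all, I must wash the bound protein with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, before eluting it. Otherwise about three subunits in four will still hold UDP-4-keto-xylose from the bacteria. This inhibitor keeps the hexamer inactive, and I would mistake the resulting lag for the enzyme's own behavior. Its competition would also make my UDP-glucose Km about twice too large. My NAD+ Km would be inflated by something like ten- to twentyfold, likely because more NAD+ is needed to activate the inhibited form.

I cannot count on salt, dialysis or a sizing column to remove it, and my gel and specific activity would give no warning.

My preliminary washes will use 50 mM Na/K phosphate at pH 7.8, first with 300 mM NaCl and 5 mM imidazole, next with 1 M NaCl, and last with 10% glycerol, each to baseline. The borate follows, with no glycerol in it to pull its pH down. Once the 260 nm peak has gone by, I will elute with 300 mM imidazole in phosphate, dialyze and use that protein for every measurement.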